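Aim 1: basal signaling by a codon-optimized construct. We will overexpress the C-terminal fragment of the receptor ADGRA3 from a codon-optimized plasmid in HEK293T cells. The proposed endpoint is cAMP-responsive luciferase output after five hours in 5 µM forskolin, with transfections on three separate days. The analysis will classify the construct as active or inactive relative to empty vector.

Before classifying the construct, we will titrate its DNA at 0, 5 and 50 µM forskolin, both with and without pertussis toxin S1, which disconnects inhibitory Gi/o proteins other than Gz. The proposed endpoint alone would mislead, because in HEK293T at 5 µM the fragment's Gs-driven stimulation and Gi/o-driven inhibition almost cancel.

Under a single protocol, each reading will be divided by its vector control, matched for total DNA and treatment. A reversal of direction, or an increase revealed by S1, will be scored as masked activity. We will then confirm it by comparing Gs knockout and parental cells at 5 µM.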